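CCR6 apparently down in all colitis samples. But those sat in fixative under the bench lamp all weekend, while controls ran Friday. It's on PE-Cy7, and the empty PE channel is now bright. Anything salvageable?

Some of the experiment is probably salvageable, but the CCR6 comparison isn't. Light and prolonged fixation degrade PE-Cy7, so it loses Cy7 emission and emits in PE instead, just as you're seeing. Because only the colitis samples were exposed, you can't separate that damage from a real fall in CCR6.

I'd work through it in this order:

1. Confirm it in the existing files. Plot uncompensated PE against PE-Cy7 for both groups. Breakdown should give a diagonal population shifted towards PE, in cells expected to express CCR6, such as B cells. If everything is brighter, including CCR6-negative cells, fixation-induced autofluorescence is contributing too. Compare the voltages and QC from both days as well.

2. Recover what you can from the other markers. Well-separated lineage frequencies on stable dyes may be usable with gates set for each day. Distrust intensity comparisons, other tandems such as APC-Cy7, and channels receiving the extra PE spillover.

3. Use the PE signal as a rough guide. Since that channel was empty, you may be able to gate CCR6-positive cells using PE and PE-Cy7 together. A preserved percentage would argue against a real loss of positive cells, but treat it as exploratory. Recompensating won't restore the original intensities.

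4. Look for spare material. Unstained cryopreserved cells from both groups could be stained side by side, or stored tissue could give supporting Ccr6 RNA data, although this also reflects cell composition. Restaining the fixed tubes is unlikely to help, because the epitope is already occupied and may be damaged.

For the repeat, process controls and colitis samples together. Fix in 1 to 2% formaldehyde for 15 to 20 minutes, wash into buffer, store dark at 4°C and acquire within about 24 hours. Treat the compensation controls identically, using the same antibody vial. If delays are likely, move CCR6 to plain PE, which is free in your panel and much more tolerant.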